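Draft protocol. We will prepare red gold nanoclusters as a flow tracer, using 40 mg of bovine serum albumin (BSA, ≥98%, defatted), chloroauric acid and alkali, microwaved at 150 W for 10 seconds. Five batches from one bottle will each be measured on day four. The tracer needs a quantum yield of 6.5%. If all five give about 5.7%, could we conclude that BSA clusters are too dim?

Comments. A verdict on a whole material would rest on one commercial version of it. Processing determines which minor components accompany a protein, and repeats from one container agree partly because they share them. The milk protein lactoferrin, for instance, can inhibit yeasts far less when pure and intact than as dairy powder, probably because the powder contains potent fragments.

Your five batches would all lack the fatty acids that albumin normally carries. These happen to raise the clusters' quantum yield modestly, probably by making their surroundings more rigid or less polar. The result would describe only this defatted product, and you might abandon a usable tracer. High-purity BSA that has not been defatted is slightly better as supplied, but your target calls for supplementation.

1. Split a fresh batch and add 0, 1, 2 and 6 palmitic acid molecules per albumin. Addition just after synthesis works.
2. Scale the doses from 62 µL of 15 mg/mL ethanol stock per 40 mg of BSA for the highest, and equalise the ethanol.
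3. Measure all portions on day four, expecting the highest dose to raise the yield by about a quarter, to roughly 7%.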